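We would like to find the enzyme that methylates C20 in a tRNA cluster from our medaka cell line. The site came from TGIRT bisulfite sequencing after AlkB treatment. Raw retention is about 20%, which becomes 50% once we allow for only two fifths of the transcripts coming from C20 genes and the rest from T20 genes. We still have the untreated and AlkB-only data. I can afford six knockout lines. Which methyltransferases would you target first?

Spend nothing on knockouts yet, as there may be no methylated cytosine. U20 transcripts probably carry acp3U, which withstands AlkB and frequently appears as C with TGIRT. If a third were miscalled, they would explain your entire 20%, and your adjustment would have inflated an artefact.

Identify members by bases outside position 20. In AlkB-only reads, recheck the C20 share, f, and measure how often U20 members show C, e. Pursue enzymes only if bisulfite retention clearly exceeds (1−f)·e or remains in independently identified C20 reads. Otherwise, drop this target.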